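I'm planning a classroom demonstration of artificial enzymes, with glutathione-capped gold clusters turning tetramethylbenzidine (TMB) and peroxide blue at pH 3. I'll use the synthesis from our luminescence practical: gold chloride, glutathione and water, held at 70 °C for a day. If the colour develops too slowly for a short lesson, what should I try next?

Best answer: Look first at the synthesis, since you're reusing it for a job it wasn't designed to do. A procedure that brings out one quality in a product can leave another feeble. Yours makes clusters that glow, at an unadjusted pH near 2, and you could waste a lot of gold compensating for their slow catalysis.

For these clusters, growth at pH 10 speeds TMB oxidation about 30-fold, with little change in size or ligand content. Nobody has established why. For a 20 mL batch containing 2 mM gold and 3 mM glutathione, include 280 µL of 1 M NaOH, added after the glutathione. Check for about pH 10, heat as before, and wash on 10 kDa filters. Rehearse with old and new batches at equal gold concentration, keeping the demonstration tubes at pH 3, since neutral conditions slow the colour.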